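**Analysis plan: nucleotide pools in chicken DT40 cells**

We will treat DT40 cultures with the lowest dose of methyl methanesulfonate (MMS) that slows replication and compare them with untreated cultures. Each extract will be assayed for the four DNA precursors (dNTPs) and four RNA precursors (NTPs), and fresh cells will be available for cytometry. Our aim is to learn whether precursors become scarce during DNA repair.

A quick report of halved dNTP/NTP ratios could announce a shortage that does not exist. MMS can double or triple major NTPs per cell in human cancer lines, and a similar rise in DT40 would depress every ratio. Raw amounts are also unsafe. Hydroxyurea lowers them, along with viability, in *Sulfolobus solfataricus*, although three dNTPs rise against NTPs.

We will therefore count dye-excluding cells as intact and record DNA content to detect cell cycle shifts. Summed NTPs will serve as the denominator only if their amount per intact cell is unchanged. Otherwise, we will report each dNTP per intact cell.

A coauthor asks, "Can we count on that giving us the answer in chicken cells?"

Not entirely. It will expose a moving denominator, but pool sizes alone cannot prove a cause. Which dNTPs rise also varies among systems and laboratories, so we must determine that here. We will assay ribonucleotide reductase, the enzyme supplying dNTPs, if any of them falls markedly per intact cell. Otherwise, we will pursue other explanations.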